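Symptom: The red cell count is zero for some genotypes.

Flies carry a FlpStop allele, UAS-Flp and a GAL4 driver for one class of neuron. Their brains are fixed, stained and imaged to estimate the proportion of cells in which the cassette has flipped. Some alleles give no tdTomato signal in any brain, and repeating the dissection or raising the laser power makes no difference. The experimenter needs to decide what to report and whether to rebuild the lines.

Likely cause: The host gene may be inactive in the chosen neurons. Having its own UAS does not guarantee that an inserted reporter will respond to GAL4, and a silent locus appears able to keep it off altogether. Thus Gad1 and VGlut alleles leave cholinergic Mi1 neurons unlabelled, while ChAT and Rdl alleles mark most of them. Rebuilding the same line would not change this.

Procedure:

1. Determine whether the target neurons express each host gene, from their transmitter identity, transcript data or staining. Treat receptors separately from transmitter markers, because a neuron that releases acetylcholine may still carry the GABA receptor Rdl.
2. Make one prediction for every combination of allele and cell type. Allow about 70–95% labelling where the combination works. Expect almost nothing where the gene belongs to a transmitter that the cell does not use.
3. Add a separate UAS-GFP to reveal all driver-positive cells. Score each brain as double-positive cells divided by GFP-positive cells. True inversion is at least this high.
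4. Put every dark or predicted-dark allele under a broad driver, such as nSyb-GAL4, with UAS-Flp. Look for a consistent, locus-specific subset of red neurons. In future, obtain these stocks before starting.
5. At the same time, combine the original driver and Flp with an allele known to mark the target neurons.

Interpretation: No signal in step 4 points to the stock or cross. No signal in step 5 points to the driver, Flp or staining. Signal in both means that the components work, and the zero should be reported as specific to that locus and cell type.

Cautions: The dark behaviour is established for only two loci in one cell type, and reporter repression has not been separated from failure to invert. Orientation-specific PCR on sorted cells will tell you which applies to your sample. Some unexpressed genes may permit labelling, so red signal is not proof of host-gene expression.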